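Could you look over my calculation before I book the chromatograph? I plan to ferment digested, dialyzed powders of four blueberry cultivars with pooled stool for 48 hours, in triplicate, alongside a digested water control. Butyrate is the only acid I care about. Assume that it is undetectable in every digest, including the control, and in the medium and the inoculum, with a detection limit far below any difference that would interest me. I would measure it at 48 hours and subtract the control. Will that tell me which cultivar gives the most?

Yes, it will. That subtraction misleads when cultures begin with different amounts of the acid, as those of concentrated food digests often do even after dialysis. The starting gap then remains in the final difference and gets counted as production.

In your case, butyrate is undetectable in everything that goes into the vessels. Any that you find at 48 hours must have arisen in the culture, and that includes whatever is made in the first few minutes. Each final concentration is therefore already the gain from effectively zero.

Collect the 48-hour samples as planned, spin them cold at once, and freeze the supernatants until your instrument slot. Average the control vessels and subtract that mean from each berry vessel. Then compare the cultivars, allowing for the spread among their triplicates. Call the result net butyrate accumulation above the control, because the microbes can use some of what they make, and state the detection limit in your methods.

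Go ahead and rank the four cultivars by endpoint subtraction.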